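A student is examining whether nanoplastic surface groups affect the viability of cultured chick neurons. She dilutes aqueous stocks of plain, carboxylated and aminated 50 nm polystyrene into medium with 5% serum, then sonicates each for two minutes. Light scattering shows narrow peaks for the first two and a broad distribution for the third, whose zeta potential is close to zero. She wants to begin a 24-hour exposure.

The usual approach is to keep sonication identical and accept any clumping as a consequence of serum masking the charge. Its flaw is that sonication may have produced the clumps.

**Question 1. Does the zeta potential show that aggregation was unavoidable?**

No. Aminated beads can lose nearly all their apparent charge in serum-containing medium and still be mostly single shortly after vortexing. Sonicating them can cause aggregation at settings harmless to plain or carboxylated beads. Without an unsonicated sample, she cannot tell which factor is responsible. This matters because aggregates alter delivery and uptake, which could make a handling difference look like surface-dependent toxicity.

**Question 2. How should she choose a preparation?**

She should begin by measuring each stock in water, where a polydispersity index (PDI) below about 0.08 indicates little to break up. Next comes the deciding comparison. She dilutes each type into the neuronal medium, splits it, vortexes one part and sonicates the other. She measures both immediately, together with medium alone.

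If larger peaks or broadening appear only after sonication, she leaves it out. If neither part is acceptable, she investigates the medium, concentration and stock. She then picks the gentlest treatment for each surface that repeatedly gives one main peak near the bead size and a PDI of about 0.2 or lower, even if the treatments differ.

Electron microscopy should confirm singles with only occasional pairs or triplets. Scattering from small particles rises roughly as diameter to the sixth power, so a few clusters can dominate it.

**Question 3. How far can she trust a good initial result?**

It describes only the start of exposure. Vortexed aminated beads can form small aggregates over a day at 37°C. She should prepare them just before dosing, remeasure at 24 hours and interpret late viability with any drift in mind. The mechanism of the sonication effect is unknown and the evidence covers few conditions, so new beads or media require another split comparison.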